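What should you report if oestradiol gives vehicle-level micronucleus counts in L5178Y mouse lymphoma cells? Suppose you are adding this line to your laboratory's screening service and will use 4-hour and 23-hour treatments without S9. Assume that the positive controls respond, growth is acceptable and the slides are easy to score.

**Possible cause:** The schedule may end too soon. In TK6 cells, these exposures miss oestradiol, although a 48-hour exposure is positive at 40 µM and above. The long exposure is positive in MCL-5 cells too. That doesn't guarantee the same in a mouse line, but a fast-acting positive control cannot rule it out.

**Check:** Treat three sets of cultures with vehicle or 40–60 µM oestradiol. Expose the first for 23 hours with 23 hours of recovery, the second for 48 with 23 of recovery, and the third for 23 with 48 of recovery. Have cytochalasin B present for the last 23 hours of each. Score concentrations that leave relative population doubling above roughly 50% in parallel cultures without it.

**Action:** A positive first set means no extension is needed. If only the second responds, lengthen the exposure. If the second and third respond without the first, delaying the harvest is enough. If all three stay flat, confirm the assay's sensitivity before adding any routine arm. Hold the negative report until this comparison is complete.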